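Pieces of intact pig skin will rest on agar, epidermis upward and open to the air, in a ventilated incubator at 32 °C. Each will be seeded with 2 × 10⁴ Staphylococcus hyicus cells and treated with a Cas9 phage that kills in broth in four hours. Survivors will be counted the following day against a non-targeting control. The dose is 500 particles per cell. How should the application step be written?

The tissue is supplied with water from below, but the cells that must respond sit above its barrier, in moving air. A genetically encoded treatment can act only while its recipients are making RNA and protein, and drying probably curtails both.

Here, a droplet could vanish long before enough Cas9 accumulates, making an active phage seem useless on skin. On mice, liquid doses dry in about 15 minutes and can leave S. aureus counts unchanged at this same ratio, whereas hydrogel permits killing. Whether that carries over to your species and explants is unknown, so I would use gel and build in the check.

1. Choose a sterile hydrogel without antimicrobials, and verify that phage and bacteria tolerate it.
2. Shortly before use, mix 10 µL of phage at 10⁹ particles/mL into 40 µL of gel. Prepare non-targeting and phage-free gels alike.
3. Give separate pieces each phage in buffer, to test whether the vehicle matters.
4. Dispense the gels with a positive-displacement pipette, covering the seeded area.
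5. Confirm that they remain wet for at least four hours, and increase the volume in all gel groups if they don't.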